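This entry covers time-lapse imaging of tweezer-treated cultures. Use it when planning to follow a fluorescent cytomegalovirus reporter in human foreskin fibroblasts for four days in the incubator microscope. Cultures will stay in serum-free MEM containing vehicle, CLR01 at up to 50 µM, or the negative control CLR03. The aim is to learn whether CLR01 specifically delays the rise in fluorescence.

Four days of continuous exposure goes beyond the known limit for CLR03. By 24 hours it already lowers these cells' metabolic viability above about 17 µM, and lower doses cannot be assumed safe for longer. CLR01 is tolerated at 50 µM for five days, so simply copying its doses is unsuitable.

1. Before imaging, expose one plate to vehicle and each compound at 5, 15, 25, 35 and 50 µM for four days. This reproduces the real exposure.
2. Measure MTT and nuclear counts, and cap each compound separately at a threshold chosen beforehand, such as 90% of vehicle on both. Cells can remain attached while their metabolism falls.
3. Use an independent viability assay before accepting a dose where only MTT drops, because the two measures disagree.
4. Image equal doses within both caps, with parallel viability wells. Fluorescence may stay normal in compromised cultures, while a dimmed control would understate the delay.
5. Claim specificity from pairs in which CLR03 follows vehicle. Label higher CLR01 traces as controlled by vehicle alone, since they lack a matched partner.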